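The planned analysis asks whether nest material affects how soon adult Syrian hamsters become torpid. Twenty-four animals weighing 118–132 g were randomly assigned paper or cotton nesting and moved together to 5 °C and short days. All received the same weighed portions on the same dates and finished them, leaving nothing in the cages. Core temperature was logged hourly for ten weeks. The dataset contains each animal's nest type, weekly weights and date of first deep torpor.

Hibernation onset in Syrian hamsters depends strongly on food supply, and shortage after cold acclimation can advance it by about two months. A difference between groups could therefore mislead if one had smaller rations or the other had hoards to draw on. Here, portions and intake were identical and nothing was stored, so unequal feeding cannot explain a difference. We will compare time to first torpor with Kaplan–Meier curves and a log-rank test, censoring animals that never entered. Any difference will be interpreted as an effect of nest material under this feeding regime.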